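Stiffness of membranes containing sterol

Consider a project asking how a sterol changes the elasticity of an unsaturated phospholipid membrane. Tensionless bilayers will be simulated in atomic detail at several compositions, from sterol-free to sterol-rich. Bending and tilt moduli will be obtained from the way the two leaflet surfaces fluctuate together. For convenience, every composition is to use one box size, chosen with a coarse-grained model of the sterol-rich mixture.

A suitable size depends on the wavevector qd near which the leaflets cease to move together, and qd varies between systems. For pure, tensionless DPPC near 320 K, it is about a quarter lower in CHARMM36 than in MARTINI. In MARTINI DPPC, 50% cholesterol roughly doubles it. Other lipids may shift by different amounts, but both effects give reason to expect a shortage of usable wavevectors in the sterol-free atomistic box.

For each composition, run a pilot in the production force field and form the leaflet cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩. Obtain the two moduli and qd from

L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴],

restricted to q < 0.9qd. A square box of side L offers only q = (2π/L)√(i² + j²), for integers i and j, regardless of run length. Require at least four distinct nonzero magnitudes in range, together with moduli that remain stable across time blocks and cutoffs.

Retain the common box wherever it passes. Elsewhere, enlarge it, scaling the membrane area as 1/qd², and test again.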